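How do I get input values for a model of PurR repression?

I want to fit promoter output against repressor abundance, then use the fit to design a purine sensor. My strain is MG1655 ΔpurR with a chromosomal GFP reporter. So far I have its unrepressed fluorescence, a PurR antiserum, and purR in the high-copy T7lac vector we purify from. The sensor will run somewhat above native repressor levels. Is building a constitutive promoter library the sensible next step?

You may be able to get that range from your purification plasmid. People expect it to be silent or uniformly leaky in MG1655 because there is no T7 polymerase, yet high-copy T7lac constructs can respond to IPTG there and exceed native regulator levels. Check that before building a library.

Transform it in and space your doses tightly at the bottom: 0, 3, 5, 10 and 15 µM, followed by 100 and 1000 µM. Keep purine supply constant. At OD600 0.6, read fluorescence and blot the same cultures, correcting for total protein. Include the purR-positive parent as your native reference, and an empty vector at each dose.

For the model, use x = normalized PurR signal / normalized parent signal. Do not use IPTG concentration as x or assign zero to the uninduced sample, which may already exceed native abundance. Either mistake would distort your sensor design.

This behavior has little published support, and a blot cannot show uniformity between cells, so check GFP by flow cytometry. Build new constructs if PurR is undetectable, unresponsive or outside your required range.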